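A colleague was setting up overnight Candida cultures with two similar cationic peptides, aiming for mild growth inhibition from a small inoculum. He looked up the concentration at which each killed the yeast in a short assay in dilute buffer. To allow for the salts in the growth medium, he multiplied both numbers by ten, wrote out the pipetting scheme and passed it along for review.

The shared multiplier should go. Salt may cripple one analogue yet only weaken a hydrophobic, tryptophan-rich relative, which can inhibit a sparse overnight culture at its unadjusted buffer concentration. Ten times that could prevent all growth. He should titrate each peptide in the final conditions and take a quarter to half of its 90% inhibitory concentration. Failing that, he can try 0.25 to 0.5 times the buffer value for a salt-tolerant peptide and 8 to 15 times for a sensitive one. Both are thinly supported guesses that need a parallel dilution plate.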